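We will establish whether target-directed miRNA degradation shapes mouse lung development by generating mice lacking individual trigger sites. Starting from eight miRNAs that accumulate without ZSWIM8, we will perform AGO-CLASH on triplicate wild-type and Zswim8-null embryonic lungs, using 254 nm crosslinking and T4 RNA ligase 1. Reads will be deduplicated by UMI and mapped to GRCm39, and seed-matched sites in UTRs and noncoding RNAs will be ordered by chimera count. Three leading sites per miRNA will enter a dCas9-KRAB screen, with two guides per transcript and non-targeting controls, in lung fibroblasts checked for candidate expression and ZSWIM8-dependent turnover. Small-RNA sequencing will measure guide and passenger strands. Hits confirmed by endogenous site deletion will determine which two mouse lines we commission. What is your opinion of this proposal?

Your mouse lines can only be as good as the shortlist, so I considered where a real trigger might drop out. Ultraviolet crosslinking and ligation both have sequence biases, but these do not obviously exclude triggers as a class, and UMIs handle amplification bias. Restricting the search to UTRs and noncoding RNAs could miss coding sites, which is tolerable when you need only two good candidates.

Ranking is more troubling. Each miRNA is distributed across many ordinary targets, and chimera counts largely reflect transcript abundance, occupancy and ligation efficiency. A trigger can be scarce because it acts repeatedly. Moreover, in wild-type lung, binding a trigger recruits ZSWIM8 and destroys the very AGO complex you need to capture. The null lungs preserve those complexes, but raw counts there may still favour abundant ordinary targets. A seed match does not distinguish them, whereas triggers usually also pair extensively with the miRNA's 3′ region, beyond a central mismatch. Taking only three sites could therefore discard the trigger before any functional test, although results differ between labs on how well chimera counts predict triggers.

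The later steps look sound. CRISPR interference can silence neighbouring genes or act indirectly, but endogenous site deletion addresses both. Passenger-strand measurements help separate increased production from slower decay, and your fibroblast checks reduce the risk of screening in an unsuitable cell. However, these safeguards only remove false candidates and cannot recover omitted ones. An empty screen could then be mistaken for trigger redundancy or evidence against a developmental role.

I would proceed after changing the ranking in two ways. First, prioritise sites with extensive 3′ pairing as well as a seed match. Second, order those by enrichment in null over wild-type lung, expressed as a share of that miRNA's chimeras so that its general accumulation cancels, with counts serving only as a detection threshold. I am fairly confident that the present ranking risks missing real triggers, and both changes use data you already plan to collect.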